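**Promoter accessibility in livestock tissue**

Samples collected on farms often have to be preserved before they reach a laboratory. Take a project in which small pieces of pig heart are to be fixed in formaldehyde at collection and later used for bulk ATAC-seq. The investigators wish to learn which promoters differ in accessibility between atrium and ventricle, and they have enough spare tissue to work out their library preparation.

The best tagmentation temperature depends on whether chromatin has been crosslinked. Native mouse lung and native human B cells do better at the conventional 37 °C. After light fixation, however, human B cells give roughly 50% more transcription start site (TSS) enrichment at 55 °C, together with more mitochondrial reads. Copying a native protocol thus sacrifices promoter signal in those cells.

Fixed heart lies outside the established case and is rich in mitochondria, so it calls for a pilot. Nuclei from one fixed piece are split between 37 °C and 55 °C, in replicate, for 30 minutes. After crosslink reversal and amplification, each library receives about 1 million reads. TSS enrichment and mitochondrial fraction are read alongside the fraction of reads in a common peak set, which alone would miss the gain. Should mitochondrial reads be excessive, the first thing to try, though untested, is washing the nuclei between tagmentation and reversal.

The investigators should use 55 °C for both chambers once the pilot shows higher enrichment, a maintained fraction in peaks and tolerable mitochondrial loss.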